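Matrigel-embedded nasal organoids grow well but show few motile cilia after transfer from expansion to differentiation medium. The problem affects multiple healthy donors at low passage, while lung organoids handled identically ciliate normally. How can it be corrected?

Check for lumens first. Lung organoids stay hollow during expansion, whereas nasal ones often stay solid, probably leaving little room for their inward-facing cilia. Normal lung ciliation also makes faulty reagents unlikely.

If yours are solid, expand for about ten days, then give four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. Once lumens enlarge, switch to complete PneumaCult-ALI plus 10 µM DAPT, feed every two days and look for beating 6 to 10 days later. Pretreatment doesn't help in every lab, so compare the fraction of all organoids beating against a direct switch in two or three donors. Seeding small fragments sparsely in 20 µL domes also encourages lumens.

If hollow organoids still ciliate poorly, inhibit Notch while restoring BMP signalling. Remove Noggin and A83-01, wash the domes well, and compare 10 µM DAPT with and without 10 ng/mL BMP4, since the effect of BMP depends on the culture system. They may also simply be slower, so score at days 14, 21 and 28.

Staining for FOXJ1, acetylated tubulin, KRT5 and MUC5AC will help separate these causes. Basal or goblet cells without FOXJ1 indicate a fate problem, whereas FOXJ1 with few cilia in hollow organoids calls for more time. If cilia are plentiful, open some organoids and image at 37°C, because mucus and cooling both suppress beating.

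Should ciliation remain poor, differentiate on collagen-coated Transwells in PneumaCult-ALI at air-liquid interface for four weeks. Fragments of that epithelium can be embedded in Matrigel and form ciliated organoids within days. This is also the better route if you need a natural cell mixture, as DAPT depletes secretory cells.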